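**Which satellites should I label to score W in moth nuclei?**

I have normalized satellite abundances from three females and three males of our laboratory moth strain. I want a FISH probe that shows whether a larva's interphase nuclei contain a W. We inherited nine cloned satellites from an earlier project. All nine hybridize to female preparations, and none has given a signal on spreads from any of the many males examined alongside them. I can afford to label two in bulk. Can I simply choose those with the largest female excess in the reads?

**Best answer**

Yes, go ahead with that ranking.

Choosing by sex bias causes trouble when satellites also have substantial arrays on other chromosomes. Autosomal copies can dilute the contribution of a W block, or differ between individuals enough to imitate one. A family shared by Z and W can also look unbiased while marking a different arm on each. Someone screening an unmapped catalog should therefore save many of their probes for abundant and moderately abundant families, whatever the bias.

Your nine clones, however, give no signal in males. Males carry every autosome and the Z, so these families have no detectable arrays on either, and the female preparations show that the probes work. Their visible sites are on W, and the female excess is a reasonable estimate of how much target each offers there.

Subtract the mean normalized male abundance from the mean female abundance, sort the differences, and label the top two. More target generally gives a spot that is easier to score. Include a known female and male as your routine staining controls.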